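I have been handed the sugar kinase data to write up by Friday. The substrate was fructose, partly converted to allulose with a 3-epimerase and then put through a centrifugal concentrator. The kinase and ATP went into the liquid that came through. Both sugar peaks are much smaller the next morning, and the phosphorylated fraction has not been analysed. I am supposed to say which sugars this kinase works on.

I can't tell from those peaks. A little epimerase passing the concentrator would let a fructose-only kinase pull down allulose as well, or the reverse.

I'll add extra fructose to kinase-free filtrate and leave it overnight. Disturbing the equilibrium is what makes activity visible. If allulose increases, I need a different cleanup and another check. Meanwhile, I'll give the kinase each pure sugar separately, check that it isn't epimerised, and identify the sugar phosphates. A sugar goes on my list only when it yields its own phosphate under those conditions.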